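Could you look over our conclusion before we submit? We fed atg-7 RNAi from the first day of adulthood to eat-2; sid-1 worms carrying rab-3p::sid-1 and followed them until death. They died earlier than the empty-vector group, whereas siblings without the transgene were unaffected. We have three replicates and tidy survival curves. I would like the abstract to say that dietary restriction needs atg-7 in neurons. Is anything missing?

Most people would compare those siblings and credit neurons. However, rab-3 transgenes can turn on in the intestine from about adult day 5, and rab-3p::sid-1 worms can respond to intestinal RNAi. Siblings without the transgene cannot expose a leak that comes from it. Losing gut autophagy can cost dietary-restricted worms roughly a tenth to a fifth of their lifespan, so this matters.

The evidence for leakage covers few strains, so check yours.

1. Image a rab-3 reporter on days 1, 5 and 10 beside age-matched nontransgenic worms.
2. Feed your strain elt-2 (intestine), bli-3 (hypodermis) and unc-112 (muscle) RNAi, alongside RNAi-competent and unrescued animals.
3. Most importantly, measure fluorescent reporter silencing in neurons and gut of aged adults, including unrescued ones. Developmental phenotypes can miss late leakage.
4. Repeat the lifespan assay with nhx-2p::rde-1 rescue. Similar shortening means the gut could explain your result, while no effect despite verified knockdown favors neurons.

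For now, write that atg-7 is needed in transgene-expressing cells, which may be neurons, aging intestine or both.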